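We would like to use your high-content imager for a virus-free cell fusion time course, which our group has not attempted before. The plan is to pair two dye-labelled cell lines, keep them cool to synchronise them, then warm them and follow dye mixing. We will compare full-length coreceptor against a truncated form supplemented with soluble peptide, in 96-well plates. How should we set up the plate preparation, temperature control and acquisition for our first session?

I'd use the first session to establish timing on about 24 wells. Assuming an HIV Env and CCR5 system, seed 15,000 to 20,000 targets per well the day before in coated, black, clear-bottom plates. Label targets with CellTracker Deep Red and effectors with calcein AM, each at about 1 µM for 30 minutes, and wash well.

Add effectors at 1:1 in phenol-red-free, HEPES-buffered medium and spin at 100 g for a minute. Hold for two hours on separate plates at the warmest temperature that prevents fusion, starting at 27°C for truncated CCR5 and 18°C for full-length. Include sulfated peptide from mixing onwards, trying 30, 100 and 200 µM. Engagement of the truncated receptor appears to be slow and to need bound peptide, so a colder hold or late addition can underestimate rescue.

Run triplicates of full-length, truncated with and without peptide, and Env-negative effectors, plus single-dye wells to check bleed-through. Arrest temperatures may vary with Env, so add saturating gp41 fusion inhibitor to control wells on each plate just before warming. If they show dye mixing above background, hold cooler.

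Preheat the imager for an hour and stagger the plates. Take a baseline image, then add two volumes of 37°C medium with matching peptide and inhibitor concentrations. Plates warm slowly, so track a dummy well with a probe.

Image two to four fields at 10x every three minutes for two hours, using low illumination and hardware autofocus. Score the fraction of effector-contacting targets gaining calcein, discounting overlaps present at baseline. If warming disturbs focus, use a 37°C block and stop replicate wells with inhibitor at intervals.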